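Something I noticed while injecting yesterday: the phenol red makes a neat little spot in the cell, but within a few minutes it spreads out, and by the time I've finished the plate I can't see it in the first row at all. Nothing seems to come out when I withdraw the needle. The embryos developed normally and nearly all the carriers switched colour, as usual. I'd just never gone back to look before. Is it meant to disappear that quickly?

Yes, that's completely normal. Phenol red is a small, soluble molecule, so it diffuses through the cytoplasm within minutes. A nanolitre or two spread through a much larger volume is simply too dilute to see, and the cytoplasmic movements in the early embryo help mix it along the way.

The dye is only there to show you where the injection went and roughly how big it was. Its fading doesn't mean that the rest of the mix has escaped or broken down. A leak would usually show as a pink wisp coming out of the puncture, or as dye pooling between the embryo and the chorion. You're seeing a neat spot inside the cell, followed by normal development and switching in nearly all the carriers, which is good evidence that the injections are working.

There's no need to change your technique or add more dye. Just judge each injection as you make it, while the spot is still sharp, and remove any misses then, because you won't be able to pick them out later. For the same reason, don't reinject an embryo because it looks clear, as you could double its dose. If you're interrupted partway through a plate, nudging the last injected embryo out of line is an easy way to keep your place.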